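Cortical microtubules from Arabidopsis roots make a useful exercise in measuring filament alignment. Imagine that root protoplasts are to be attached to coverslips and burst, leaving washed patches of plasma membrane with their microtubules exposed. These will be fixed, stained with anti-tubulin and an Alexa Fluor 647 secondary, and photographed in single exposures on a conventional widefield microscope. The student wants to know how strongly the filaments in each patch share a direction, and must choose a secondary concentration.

The usual 1-10 µg/mL of secondary has a drawback in dSTORM of whole Arabidopsis roots, where excess raises background, worsens localization and, by bench experience, can leave no clear filaments. Results differ between labs, so whole-root work starts near 0.04 µg/mL, checked against the usual dose.

These membrane patches, however, have no surrounding tissue to trap antibody, and a conventional exposure involves no separating of individual blinks. Neither proposed cause of the failure is present. Stain with an ordinary 2 µg/mL, wash as usual and measure the alignment.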